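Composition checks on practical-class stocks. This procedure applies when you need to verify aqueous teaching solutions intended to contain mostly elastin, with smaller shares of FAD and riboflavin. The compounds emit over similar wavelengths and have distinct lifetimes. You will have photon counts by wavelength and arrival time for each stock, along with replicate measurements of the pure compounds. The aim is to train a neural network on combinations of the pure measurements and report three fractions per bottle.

1. Correct the background, retain 10 ns from each decay's peak, and bin to 100 ps and 1.02 nm, so that inputs are comparable.
2. Divide references by their concentrations and sum them in fraction steps of 0.1 across all replicate combinations. Summing before channel scaling preserves relative brightness.
3. Remove channels that are dim on our instrument and scale every remaining decay to height 1, for sums and stocks alike. This matters most. With one factor per matrix, a network can ace synthetic tests yet nearly miss a real minor component, probably because the intensity pattern across wavelengths misleads it.
4. Score both normalizations, with and without dim channels, on three to five known real mixtures. Include a minor component and a different dominant one, because the correction is established only for elastin-rich solutions on one spectrometer.
5. Cross-check with brightness-corrected lifetime phasors, which are approximate but can expose an overlooked component.
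6. Confirm the winner on a fresh mixture. Use step 3 routinely unless whole-matrix scaling recovers real mixtures throughout the working range.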